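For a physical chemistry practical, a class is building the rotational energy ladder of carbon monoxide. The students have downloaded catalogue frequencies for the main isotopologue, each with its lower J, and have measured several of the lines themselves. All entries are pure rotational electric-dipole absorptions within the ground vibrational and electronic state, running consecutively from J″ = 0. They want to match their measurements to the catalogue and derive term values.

An absorption line appears at the difference between two energies, so in wavenumber units ν = E′ − E″, and hence E′ = E″ + ν. To place that energy on the ladder, we need the upper J.

In a vibrational band, J′ may be J″ − 1, J″ + 1 or sometimes J″, and a database records the choice as a branch letter. A wrong letter files a correct energy under the wrong level. That is why such lists merit checking against their source by lower state, position and intensity before grouping.

Here both levels belong to one ladder, with E(J) ≈ BJ(J + 1), where B is the rotational constant. The dipole selection rule requires J to change by one, and absorption requires the energy to rise. Thus J′ = J″ + 1 for every entry, leaving no branch to choose or repair.

The students can match directly on J″ and subtract the frequencies. For term values, they divide frequencies in MHz by 29,979.2458 to obtain cm⁻¹, set E(0) = 0, and apply E(J + 1) = E(J) + ν(J) successively.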